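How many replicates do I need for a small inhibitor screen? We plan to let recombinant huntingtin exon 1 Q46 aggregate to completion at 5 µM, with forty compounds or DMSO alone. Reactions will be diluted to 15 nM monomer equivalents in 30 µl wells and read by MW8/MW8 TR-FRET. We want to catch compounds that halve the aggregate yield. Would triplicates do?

A replicate calculation assumes that your uninhibited control differs from background. If it doesn't, repetition just measures the background more precisely. Mix-and-read assays can reach that point at surprisingly high concentrations, probably because two antibodies must bind close together and nothing is washed away.

Your DMSO wells would probably look empty already, so no compound could lower them, and you would discard real inhibitors.

With MW8 on both sides, TR-FRET covers about two logs upward from roughly 40 nM. Only the washed electrochemiluminescence format gets to picomolar. Dilute fivefold and combine 15 µl with 15 µl of mix holding 5 ng MW8-terbium and 50 ng MW8-d2. Controls will then contain 500 nM, and a hit 250 nM. Check by titration that halving the input halves the signal above blank, and use the scatter among independent reactions at that concentration to choose your replicate number.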